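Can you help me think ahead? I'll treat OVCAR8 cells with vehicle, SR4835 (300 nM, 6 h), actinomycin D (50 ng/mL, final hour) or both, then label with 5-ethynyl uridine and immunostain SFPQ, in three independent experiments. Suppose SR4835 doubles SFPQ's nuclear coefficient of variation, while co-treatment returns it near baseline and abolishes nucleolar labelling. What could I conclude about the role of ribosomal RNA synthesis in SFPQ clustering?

Actinomycin D intercalates into DNA, so could it be dispersing SFPQ through chromatin or other transcription instead? That would need substantial effects outside the nucleolus at your dose. However, 50 ng/mL is about 40 nM, which preferentially blocks RNA polymerase I on the GC-rich, heavily transcribed ribosomal genes. Broad polymerase II inhibition generally takes roughly ten times more or higher, and one hour leaves little time for secondary changes in gene expression. That makes the alternative unlikely, and your ethynyl uridine images will show whether nucleoplasmic labelling persists relative to SR4835 alone.

The lost nucleolar labelling confirms that the intended block worked, while the actinomycin-only arm shows whether the drug lowers SFPQ's coefficient of variation by itself. Because you add it five hours into SR4835 treatment, you are mainly testing whether clustering can be sustained.

With that pattern in all three experiments, you could reasonably conclude that SR4835-induced SFPQ clustering in OVCAR8 cells depends on ongoing ribosomal RNA synthesis, whether through the nascent RNA itself or the nucleolar organisation it maintains.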